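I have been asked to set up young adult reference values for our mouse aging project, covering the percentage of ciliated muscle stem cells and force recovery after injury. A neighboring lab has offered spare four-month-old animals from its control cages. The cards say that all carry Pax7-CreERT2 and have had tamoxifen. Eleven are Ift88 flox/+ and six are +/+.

Using all seventeen is tempting, but the eleven have had one Ift88 allele deleted in the very cells I am scoring. That alone can lower ciliation and weaken regeneration. Including them could make my young reference look old and hide part of the age effect, just as it shrinks a knockout effect.

I will build the reference from the six +/+ mice and report the others as a partial-loss group. The size of their deficit is poorly established, so I will compare per-mouse values, keeping the groups apart even if the gap is nonsignificant.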